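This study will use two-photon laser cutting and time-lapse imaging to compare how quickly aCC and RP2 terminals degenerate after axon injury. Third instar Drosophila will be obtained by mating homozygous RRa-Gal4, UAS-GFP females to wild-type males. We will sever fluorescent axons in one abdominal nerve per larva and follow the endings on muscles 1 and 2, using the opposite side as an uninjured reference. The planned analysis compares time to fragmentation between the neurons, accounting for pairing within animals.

The breeding scheme needs one amendment: both parents will come from the homozygous stock. Wild-type fathers would leave each larva with one driver-GFP copy, which at this age typically reveals aCC on muscle 1 but leaves RP2 too dim to follow. Two copies add RP2 endings on muscles 2, 9 and 10. Sham animals will also be homozygous. Findings vary among laboratories, so before cutting we will stain both genotypes for GFP and HRP and score labeling muscle by muscle. Only terminals visible before injury will be analyzed.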